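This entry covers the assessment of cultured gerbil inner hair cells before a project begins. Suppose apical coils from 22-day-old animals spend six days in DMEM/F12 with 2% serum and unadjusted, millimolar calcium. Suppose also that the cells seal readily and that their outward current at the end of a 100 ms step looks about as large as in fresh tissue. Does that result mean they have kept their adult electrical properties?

Most people would first compare total current and pass the culture. That misses regression, because these cells lose fast BK current by about day 5 while a large, slow current persists.

1. Reread the traces near −25 mV, 1.0 ms after step onset. This early reading separates BK current from the slow component.
2. Make the same measurement in acute tissue, which supplies the mature reference. Expect little or no BK current in the six-day cells.
3. Apply hyperpolarising steps from −64 mV. The immature rectifier I_K1 can reappear, though the evidence is thinner, and its absence alone does not show maturity.
4. Buffer the next batch to about 40 µM calcium with 2.2 mM HEDTA. Millimolar calcium suppresses the resting transducer current that helps maintain BK current. Lowering it prolongs retention, but permanent protection is unproven.
5. Run equally old untreated dishes alongside, so that you can see the benefit.

Do not pass the six-day culture as mature on its total current. Repeat in low calcium and judge by the early reading.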